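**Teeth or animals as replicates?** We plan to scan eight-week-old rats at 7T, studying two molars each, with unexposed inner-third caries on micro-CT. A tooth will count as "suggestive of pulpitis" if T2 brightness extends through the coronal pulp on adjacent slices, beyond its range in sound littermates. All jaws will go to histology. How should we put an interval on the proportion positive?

**Best answer:** An interval is useful only if the positives mean something, and yours rest on taking an appearance as a sign of disease. That fails when healthy tissue meets the same criterion, because normal specimens then swell the count. In young rats, sound pulp horns are nearly always bright, so counting bright horns would make almost every molar a case.

Your criterion, however, requires brightness beyond the territory it occupies in sound teeth. An ordinary horn can't satisfy it, and wider spread under inner-third lesions is just the pattern that suggests inflammation.

Count your positives as planned. Since teeth from one mouth aren't independent, bootstrap whole rats, keeping each pair of molars together, and report the proportion with its 95% interval and the numbers of both teeth and animals.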